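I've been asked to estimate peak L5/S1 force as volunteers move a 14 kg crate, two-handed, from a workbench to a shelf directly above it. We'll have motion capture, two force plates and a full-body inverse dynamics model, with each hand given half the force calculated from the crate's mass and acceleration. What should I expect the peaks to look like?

One input here is decreed for the whole movement: the hands bear the entire load. When a model can't adjust something that is wrong, the error surfaces in whatever it is allowed to calculate. I'm reminded of brain scans divided into too few networks. Distinct signals probably get squeezed together, and spurious connections appear between the networks.

My decree fails while the bench or shelf still bears some weight. The model will route that weight through the back anyway, just when spinal load tends to be greatest. I could end up calling the job harder than it is.

So I expect the first and last quarters of handling to be unreliable, with peaks up to about 25% too high, early at pickup and late at placement. The evidence is thin and labs disagree, so I must check ours.

I'll extract the two peaks separately and, if possible, compare them with trials using six-axis load cells in the handles. I'll also inspect the vertical pelvis residual, the artificial force that balances the model. Its maximum should stay below 5% of peak net external force. I won't settle for a whole-phase average, which can pass despite a spike.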